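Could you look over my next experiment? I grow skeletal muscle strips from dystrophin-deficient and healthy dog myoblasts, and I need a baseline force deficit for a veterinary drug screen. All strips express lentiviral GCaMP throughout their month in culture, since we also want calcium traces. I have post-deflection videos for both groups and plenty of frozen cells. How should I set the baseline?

Set it in sensor-free strips. A month of calcium buffering by GCaMP could partly treat diseased muscle while weakening healthy muscle, shrinking your deficit before any drug is added. That is an extrapolation from heart tissue, so test it.

Thaw both lines and grow untransduced, empty-vector and sensor strips across independent batches, matching viral doses. In each arm, calculate R = mean dystrophic force / mean healthy force. Your baseline is 1 − R(untransduced). If R(sensor) reliably exceeds R(empty vector), GCaMP is masking disease. Label your current videos as conditional on its expression.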